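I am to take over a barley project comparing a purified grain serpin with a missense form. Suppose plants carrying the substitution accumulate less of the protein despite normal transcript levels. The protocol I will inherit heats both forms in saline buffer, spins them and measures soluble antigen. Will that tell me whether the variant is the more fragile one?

A match would speak only for that buffer. A cysteine-gaining variant of human C1-inhibitor, made in yeast, looks normal in buffer but is less heat-stable than wild type in 30% Ficoll, possibly from crowding or from Ficoll's chemistry. Barley serpin may not behave that way, but poor accumulation gives me reason to check. I need each form's soluble fraction, relative to its own 4 °C control, after two hours at each temperature. I'll double the tubes and heat both forms with and without 30% Ficoll.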